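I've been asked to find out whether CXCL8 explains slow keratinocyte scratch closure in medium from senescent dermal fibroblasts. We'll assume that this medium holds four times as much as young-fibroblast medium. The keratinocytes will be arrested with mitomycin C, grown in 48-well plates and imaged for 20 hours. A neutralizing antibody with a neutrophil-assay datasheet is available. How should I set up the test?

Most people would worry that differences in cell division could pass for migration, but the mitomycin arrest covers that.

What holds my attention is that the healthy comparison contains the suspect too, only less of it. If a signal helps at its usual level and hinders at a higher one, performance peaks somewhere in between none and plenty. An inhibitor can carry cells right over that peak and leave them doing as badly as before.

Young-fibroblast medium might sit near such a peak, and senescent medium beyond it. With one generous antibody dose I could see no improvement and wrongly drop CXCL8. The datasheet won't help me choose, because it measures blockade and says nothing about how much signal my cells need.

Trophoblasts probably behave this way, needing baseline CXCL8 and CCL2 but slowing in an excess. For keratinocytes it's only a suspicion, so I'll check it while aiming to remove just the surplus. A fourfold rise suggests blocking three quarters, although that doesn't translate into a dose. I'll run no antibody and twofold steps from 0.125 to 2 µg/mL in the scratch assay, shifting the range for potency if necessary. Every dose goes into both media, with matched isotype wells. If full blockade leaves young-medium closure alone, saturation is reasonable. If it slows closure, I'll seek the lowest dose that restores senescent-medium closure while sparing the control.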